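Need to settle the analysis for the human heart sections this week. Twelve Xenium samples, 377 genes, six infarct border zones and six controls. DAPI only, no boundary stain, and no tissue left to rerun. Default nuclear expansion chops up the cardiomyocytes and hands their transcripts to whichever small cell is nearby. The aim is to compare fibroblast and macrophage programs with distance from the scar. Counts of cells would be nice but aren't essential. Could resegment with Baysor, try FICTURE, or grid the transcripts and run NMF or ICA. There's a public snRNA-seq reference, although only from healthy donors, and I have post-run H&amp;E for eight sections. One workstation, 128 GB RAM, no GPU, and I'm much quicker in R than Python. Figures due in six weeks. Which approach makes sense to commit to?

Commit to gridding and NMF in R. It avoids segmentation, fits your workstation and can find injury programs missing from the healthy reference.

1. Bin transcripts with QV of at least 20 at both 20 and 40 µm, dropping nearly empty bins. Bins can mix cell types, but need enough transcripts for a program's genes to vary together.
2. Fit one model per width with RcppML on equal numbers of bins per sample. Sparse bins can reduce ICA components to single genes and may affect NMF too, so use 40 µm if such factors multiply at 20. Try ranks 10 to 30, choose one stable across seeds, and project all bins. Use the reference only for labelling.
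3. Outline scar on registered H&E. For border zones without it, use cardiomyocyte transcript loss, checked against the stained sections. Defining scar by collagen genes would be circular.
4. Summarise programs per sample in 100 µm distance bands, relative to fibroblast or macrophage lineage signal, to help separate state from abundance.
5. Model distance in mgcv with a patient random effect. Your gradient has six replicates, with controls providing the baseline.

For approximate counts, classify nuclei using only nuclear transcripts. Pseudobulking those also checks your main findings and is the fallback if NMF merges fibroblasts with macrophages, which I'd decide by the end of week two.

FICTURE is better if you need finer maps, but means working outside R. Baysor would be worth its tuning time if whole cell measurements were essential, though it can also fragment cardiomyocytes.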